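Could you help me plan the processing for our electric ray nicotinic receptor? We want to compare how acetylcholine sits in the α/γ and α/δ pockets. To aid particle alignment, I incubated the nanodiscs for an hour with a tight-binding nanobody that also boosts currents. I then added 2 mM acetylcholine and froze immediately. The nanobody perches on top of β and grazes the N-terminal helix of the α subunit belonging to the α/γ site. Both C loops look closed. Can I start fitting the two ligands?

Hold off, because your α/γ pocket may be closed with nothing inside. Your alignment aid is a potentiator, and it reached the receptor first. By grazing that α subunit, it could tilt it and close its loop C before acetylcholine arrived. It would not have to cover the entrance, and a normally saturating dose might not overcome it before freezing. I would expect α/δ to fill normally.

This idea rests on sparse GABAA evidence without measured entry rates, so test it in your receptor as follows.

1. Make new grids, preincubating with acetylcholine before adding nanobody. Match the concentrations and record both incubation times. This matters most, because your comparison needs two occupied pockets.
2. List all nanobody contacts, however small, and confirm which pocket's lid each contacted subunit carries.
3. Refine both datasets without symmetry and without template ligands. In each map, choose a contour that shows acetylcholine strongly at α/δ, then examine α/γ at the same level. Check that the aromatic side chains are comparably resolved in both pockets.
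4. Measure subunit tilt and loop C closure against agonist-bound and antagonist-bound references, ideally obtained with a silent binder or none. Keep these measurements apart from your occupancy calls, since they report only shape.
5. Compare the preparations. If α/γ is closed and empty only when nanobody came first, that supports kinetic exclusion. If it is empty in both, examine competition, negative cooperativity and local resolution. Describe it as having no detectable ligand, because low occupancy can be invisible.
6. Measure nanobody binding with and without acetylcholine, and record current decay on washout. Tighter binding with agonist shows positive coupling but does not guarantee filled pockets on the grid. Unchanged washout does not rule out a remote effect either.

Compare the two poses in whichever map shows convincing density for both, most likely the acetylcholine-first one.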